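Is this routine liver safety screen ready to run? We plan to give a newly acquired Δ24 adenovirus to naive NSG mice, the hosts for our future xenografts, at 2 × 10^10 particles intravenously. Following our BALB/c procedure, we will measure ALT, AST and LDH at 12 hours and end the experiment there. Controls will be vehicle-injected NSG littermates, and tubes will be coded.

Strain differences in baseline enzymes are covered by your littermate controls. The weak point is a stopping time inherited from another system. When injury has more than one phase, changing the agent or host can change which phase dominates, and the old window may close before the worst begins.

Your bleed captures the early rise, which tracks Kupffer cell death and is probably due to capsids. Injury linked to viral gene expression comes later. Some Δ24 vectors show none in BALB/c mice, but at least one can injure NSG livers badly enough at your dose to require euthanasia by 48 hours. You could pass a dangerous vector.

Extend the screen before running it. Bleed all groups at both 12 and 48–72 hours, favouring 48 here, and follow weight and clinical signs through 72 hours with humane endpoints set in advance. Labs get different results, and whether strain or backbone is responsible is unknown. Start with a small pilot at 6, 12, 24, 48 and 72 hours, and keep both an early and a late bleed whatever it shows.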